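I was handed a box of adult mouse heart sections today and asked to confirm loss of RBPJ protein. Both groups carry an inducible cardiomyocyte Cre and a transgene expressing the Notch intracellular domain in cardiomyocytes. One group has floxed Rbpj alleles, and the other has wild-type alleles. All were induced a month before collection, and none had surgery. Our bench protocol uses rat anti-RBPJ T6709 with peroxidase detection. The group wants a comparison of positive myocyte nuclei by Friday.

I should go ahead with T6709 and the existing protocol. The time to worry about this clone is when the controls are ordinary resting adult hearts. Its staining follows Notch activation, so those hearts look nearly empty despite containing RBPJ, and I would need a total-RBPJ antibody such as Cell Signaling's D10A4 to tell them from knockouts.

Here, both groups express the Notch intracellular domain in the very cells I am scoring. That supplies the activation, so myocytes with intact Rbpj should stain strongly, and loss of staining in the floxed group will be informative.

I'll process the groups together, develop them for the same time, and count myocyte nuclei with the labels covered. My estimate of loss will be one minus the ratio of the floxed group's positive fraction to the wild-type group's. I won't require strong staining in non-myocytes, since they don't express the transgene.

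Labs have had varying results with this antibody, so I'll confirm that the control nuclei are clearly stained before I start counting.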